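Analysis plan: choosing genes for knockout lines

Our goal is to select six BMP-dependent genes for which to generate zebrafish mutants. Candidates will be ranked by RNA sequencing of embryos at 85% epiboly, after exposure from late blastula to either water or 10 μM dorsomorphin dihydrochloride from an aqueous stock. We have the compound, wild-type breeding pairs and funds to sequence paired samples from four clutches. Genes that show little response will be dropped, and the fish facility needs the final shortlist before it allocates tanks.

Each fold change arises from both a gene's dependence on BMP and the inhibition actually achieved in the dish. With this formulation, dose and stage, embryos left in their chorions reportedly respond much more weakly. Dosing intact eggs could thus shrink responses across all replicates and discard real targets, which normalization cannot repair.

All sequenced embryos will therefore be dechorionated before exposure. At about 3 hours, we will apply 0.5 mg/mL pronase until chorions begin collapsing, then wash three times in E3. At sphere to dome, groups of 30 will enter 5 mL of drug or control medium over thin agarose, at 28°C in darkness.

A clutch will qualify for sequencing only if treated siblings show ventrally extended aldh1a2 and loss of ventral cyp26a1. Failures will prompt a check of chorion removal before any dose increase. Because the chorion effect is supported only qualitatively, one clutch will also supply intact drug and water groups for staining.

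We will then model expression by clutch and treatment, and shortlist the six most strongly and consistently reduced genes.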